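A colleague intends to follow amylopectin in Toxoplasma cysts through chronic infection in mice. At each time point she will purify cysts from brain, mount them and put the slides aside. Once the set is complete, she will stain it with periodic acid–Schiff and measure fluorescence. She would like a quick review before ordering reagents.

The plan should specify how the waiting slides are preserved, because that affects their brightness. Methanol at −20 °C may seem the safe choice, yet cysts fixed and stored in it fluoresce more weakly than those given paraformaldehyde and cold buffer. The overall rise and fall appears either way, but a switch midway could pass for biology, so intensities from the two must stay separate. She should fix every time point for 30 minutes in 4% paraformaldehyde in phosphate-buffered saline, then hold the slides in that buffer alone at 4 °C.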